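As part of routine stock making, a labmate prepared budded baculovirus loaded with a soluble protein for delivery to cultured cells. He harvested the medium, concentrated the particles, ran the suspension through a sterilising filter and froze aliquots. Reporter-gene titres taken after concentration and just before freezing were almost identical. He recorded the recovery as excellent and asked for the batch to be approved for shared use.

The filter came after concentration, and only gene delivery was checked. At that stage, filtration can drastically cut protein delivery with little effect on titre, so approval should wait. He should prepare another batch, filtering only the dilute harvest, then concentrating aseptically and culturing a sample for contamination. To measure the loss, he can filter part of that concentrate and compare it with the rest at equal, non-saturating transducing units per cell. Less cargo in cells despite unchanged reporter expression means that his finishing step spoils the product.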